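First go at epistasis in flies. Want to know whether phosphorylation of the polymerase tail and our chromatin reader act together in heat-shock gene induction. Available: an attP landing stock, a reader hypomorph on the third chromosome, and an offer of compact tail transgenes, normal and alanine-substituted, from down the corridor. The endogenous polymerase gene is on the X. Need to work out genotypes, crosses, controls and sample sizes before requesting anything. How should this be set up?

Request full-length normal and alanine Rpb1 transgenes, synthesizing them if necessary, plus an Rpb1 null and balancers. A shortened tail is an extra mutation and might make one pathway look like two, even if the compact normal control looks healthy. If you also use the compact pair, base the pathway call on the full-length pair. Insert everything at one attP site, ideally on chromosome 2.

Build stocks carrying transgene and reader/TM6B, then cross males to null/FM7; reader/TM6B virgins. Non-Bar, non-Tubby sons rely on the transgene and are homozygous for the hypomorph. Run parallel reader wild-type crosses, giving four core genotypes, or eight with both lengths. Check rescue first, and if alanine is lethal, use inducible Rpb1 RNAi with resistant transgenes.

Start with four to six independent crosses per genotype, pooling ten males each. Measure Hsp70 by qPCR before and after 20 minutes at 37 °C, and test the interaction on log expression, separately at each length. A double no worse than the stronger single suggests a shared pathway, though a hypomorph can synergize within one pathway too.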